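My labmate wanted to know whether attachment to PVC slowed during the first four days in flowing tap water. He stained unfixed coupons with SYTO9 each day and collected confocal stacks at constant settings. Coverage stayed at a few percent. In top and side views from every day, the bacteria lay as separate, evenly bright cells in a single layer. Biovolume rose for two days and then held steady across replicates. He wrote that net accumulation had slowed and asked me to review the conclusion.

A hasty reading of flat biovolume can miss growth when cells are packed into clusters that stain only on the outside, which happens even in sparse, thin biofilms. Here, however, the side views show separate, fully stained cells on every day, so there are no interiors to miss. His usual analysis is appropriate. He should calculate foreground voxels × voxel volume ÷ imaged area, plot the daily means with the variation among coupons, and report that net accumulation slowed within those four days.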